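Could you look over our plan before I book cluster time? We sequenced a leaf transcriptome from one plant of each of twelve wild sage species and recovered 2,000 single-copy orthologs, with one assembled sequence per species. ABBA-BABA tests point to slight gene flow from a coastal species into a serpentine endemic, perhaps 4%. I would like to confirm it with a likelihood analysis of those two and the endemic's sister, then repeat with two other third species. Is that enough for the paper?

An assembled transcript usually collapses a plant's two alleles into one sequence, which may be a mosaic of both. One sequence per species also says little about population sizes. Both features are suspected of making weak signals unstable in bpp, where a decisive result of a few percent can come or go with the species included and the other events modelled. Your triplets could all agree with ABBA-BABA and still lose support in a larger analysis.

1. Launch the twelve-species runs now, on a fixed tree. Divide the orthologs randomly into two sets of 1,000, which also gives you replicates. Time a pilot, and expect days per run.
2. Look for major gene flow among the other sages and their ancestors. Include sister pairs, which triplet summary tests cannot assess. Fit candidates in both directions with `thetamodel = linked-msci`. If an event's time presses against a divergence time, try the adjoining branch, then both placements together.
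3. While waiting, run your triplets, plus sets of about five species containing the lineages involved in those major events.
4. Run the five-species and twelve-species sets both with and without the major events. This separates the effect of adding species from that of changing the model.
5. Give the introgression probability φ a uniform prior. For each direction, compute B ≈ 0.01 divided by the fraction of posterior samples below 0.01, then repeat with 0.001 in both places. B > 100 is support, and B ≤ 0.01 is rejection.
6. Put φ, its interval and B in one table covering species sets, models and halves. Inspect the population size (θ) intervals for the coastal species and the endemic too.

Publish the event as supported only if it holds throughout, including with all twelve. If verdicts differ, call it unresolved, since we know too little to say which run is right. Phased sequences from more plants, especially the endemic, would be a sensible next step, although that remedy is untested.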